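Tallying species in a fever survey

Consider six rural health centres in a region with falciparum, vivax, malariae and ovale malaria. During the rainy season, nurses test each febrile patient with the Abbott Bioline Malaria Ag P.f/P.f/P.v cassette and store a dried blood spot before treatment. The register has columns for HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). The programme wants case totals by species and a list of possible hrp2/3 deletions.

The most consequential decision is how to enter T2 when it appears by itself. Despite its label, this line can react with P. malariae and P. ovale, probably through shared pLDH epitopes, and a solitary T2 appears to be their usual result. Most falciparum infections also produce T1, so even uncommon species can dominate the T2-only group. Taking the label literally inflates both falciparum totals and suspected deletions.

Enter this pattern as "malaria positive, species unresolved". It belongs in overall positivity but stays out of the falciparum column, even in provisional tables. Enter T1, with or without T2, as falciparum, and T3 alone as vivax, remembering that neither excludes coinfection. Line darkness does not identify species.

Treat unresolved patients promptly under national guidelines, covering possible falciparum. Then identify the parasite by four-species PCR or expert microscopy. Only PCR-confirmed falciparum proceeds to deletion testing, while ovale patients are recalled to be assessed for relapse prevention.

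The evidence is limited, particularly for ovale, and laboratories disagree. Tabulate your own line patterns against PCR, calculating T2 specificity separately for each non-target species.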